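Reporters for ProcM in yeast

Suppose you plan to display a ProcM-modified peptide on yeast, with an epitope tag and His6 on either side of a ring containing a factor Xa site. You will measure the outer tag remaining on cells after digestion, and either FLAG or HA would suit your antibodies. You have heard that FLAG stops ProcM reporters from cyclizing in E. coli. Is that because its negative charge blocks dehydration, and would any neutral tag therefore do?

In E. coli, a FLAG/His6 reporter that is largely resistant with NisBC gives no resistant product with ProcM and the ProcA leader. With HA replacing FLAG, resistance becomes detectable. Charge is the likely explanation, but FLAG's particular sequence or local conformation could be responsible, and nobody knows which modification step fails. Neutrality alone therefore does not qualify a tag. The effect has not been established in yeast, but HA is the sensible starting point when either tag would serve.

1. Build the ProcA fusion with HA and His6. Providing the leader alone is not enough to ensure modification, because the enzyme also meets the tags.
2. Put HA on the side of the ring away from the cell anchor. Cleavage will then release it from linear peptide, while a thioether across the site will retain it.
3. Add a matched FLAG version if later work will require FLAG. Running the two together lets you judge them by performance.
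4. Express each version with and without ProcM, so that you can attribute protection to the enzyme. An alanine substitution at either ring-forming residue provides another control that cannot form the bridge.
5. Split the cells between factor Xa and mock treatments, then wash and stain them. Confirm a good undigested signal for every version, because poor display makes the ratio unreliable.
6. Calculate percent resistance as 100 × digested signal / mock-digested signal. Look for a value above the controls, since even the E. coli swap does not promise full cyclization.
7. Act on the result. If no version is protected, test ProcM on a natural substrate and examine your peptide for dehydration, which removes 18 Da per site. If you included FLAG and it shows comparable enzyme-dependent resistance, keep it. If HA is the only version that works, or the only one you need and it works, proceed with HA.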